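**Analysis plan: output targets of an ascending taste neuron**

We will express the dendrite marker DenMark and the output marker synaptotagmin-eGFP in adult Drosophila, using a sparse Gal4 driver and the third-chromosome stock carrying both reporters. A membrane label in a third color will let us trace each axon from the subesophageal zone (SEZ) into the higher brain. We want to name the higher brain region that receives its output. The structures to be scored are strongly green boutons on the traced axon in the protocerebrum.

We will read these boutons as output sites in the usual way.

This stock does complicate a different question. In adult brains, it produces green SEZ staining with various taste projection neuron drivers, regardless of whether the neurons place dendrites or terminals there. A claim that SEZ dendrites make local output would therefore require comparison with flies lacking Gal4, followed by membrane labeling and an independent marker of release sites.

Our endpoint is strong signal on an axon traced into the higher brain. Tracing establishes which cell the boutons belong to, and no SEZ staining enters the assignment. Whatever produces that staining, our conclusion will be the same.

For each brain, we will follow the axon through the stack, mark its bright boutons and identify the surrounding region from anatomical landmarks. We will then tabulate target regions by animal and hemisphere. The regions containing those boutons will be reported as the neuron's output targets, and the analysis will proceed with no additional crosses.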